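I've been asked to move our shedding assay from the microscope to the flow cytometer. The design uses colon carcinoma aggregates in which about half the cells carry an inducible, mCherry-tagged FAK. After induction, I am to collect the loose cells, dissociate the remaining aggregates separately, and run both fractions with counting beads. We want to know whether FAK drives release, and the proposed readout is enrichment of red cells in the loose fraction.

Enrichment only tells me whether red cells leave more readily than their unlabeled companions. If induction makes those companions leave, red cells could be depleted from the loose fraction while total release climbs.

That reversal happens with transient GFP-FAK in SCC38 and SCC42B spheroids, where the construct promotes shedding and most shed cells are reporter-negative. I can't assume it carries over to an inducible colon model, but my design has to be able to reveal it.

I therefore need separate aggregates with inducible mCherry alone, matched for size and red fraction and given the same inducer. The beads will give me absolute counts, so I can calculate loose/(loose + retained) in three gates: all cells, red cells and unlabeled cells. For each independent run, I'll subtract the mCherry-only value from the FAK value, gate by gate. Agreement between the unlabeled gates would justify an internal reference for this readout.

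I'm adding the mCherry-only wells to every plate and making the change in total release our primary result.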